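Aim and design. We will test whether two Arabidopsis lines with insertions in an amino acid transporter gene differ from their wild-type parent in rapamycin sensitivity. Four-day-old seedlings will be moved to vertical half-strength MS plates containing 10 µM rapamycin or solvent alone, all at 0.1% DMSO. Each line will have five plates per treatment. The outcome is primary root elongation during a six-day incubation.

Each root's final length builds up from successive days of growth, and the drug need not act on all of them. On solid medium, rapamycin may stop inhibiting after a day or two, perhaps by coming out of solution. Later growth would then mask differences between our lines. This behaviour is not widely established, so a pilot will check it on our medium.

Measurement. Tips will be marked at transfer and every 24 hours, and the segments traced from a final scan. For every line and day, we will plot R = mean rapamycin segment / mean solvent segment of that line, with uncertainty estimated across plates.

Primary comparison. The pilot will fix one window for all three lines. If R rebounds towards 1, this will be the early inhibited period, provisionally 0–48 hours. If R falls and stays level, we will use the plateau. We will test the line-by-treatment interaction on log growth within the window, with plate as a random effect.

Reporting. We will show all six days and give recovery times separately. Recovery alone will not be called resistance.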